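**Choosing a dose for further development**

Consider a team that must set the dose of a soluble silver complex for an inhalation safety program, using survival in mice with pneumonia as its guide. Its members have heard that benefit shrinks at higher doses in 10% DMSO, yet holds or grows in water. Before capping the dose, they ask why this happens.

The likely explanation is an interaction between DMSO and dose, which a drug-free sham cannot subtract away. Because the contrast with water comes from separate runs, differences in animals and inocula may also contribute. A downturn in DMSO therefore does not establish the compound's own useful limit, and a cap based on it could exclude an effective dose. The team should test low and high doses in sterile water, subtract the survival of a concurrent infected water sham from each, and choose the dose from those benefits alone.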